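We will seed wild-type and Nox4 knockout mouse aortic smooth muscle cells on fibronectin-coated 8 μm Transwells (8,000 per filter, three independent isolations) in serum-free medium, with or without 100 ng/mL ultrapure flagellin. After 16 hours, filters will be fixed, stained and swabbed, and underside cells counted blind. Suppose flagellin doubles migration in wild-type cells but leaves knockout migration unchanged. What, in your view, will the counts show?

A freshly detached smooth muscle cell lands on fibronectin, attaches and spreads over the first hour or two, then has most of the 16 hours to crawl through a pore. Flagellin can signal through TLR5 during this period, and the ultrapure preparation makes contaminating endotoxin an unlikely stimulus. If added to one chamber, it gradually equilibrates, so the assay measures stimulated movement without establishing directional attraction.

One concern is that flagellin could raise the underside count by changing cell number. Proliferation would require roughly an extra division across the population, which is implausible in 16 hours without serum. A survival effect would require about half the untreated cells to be lost, whereas these cells generally tolerate overnight serum withdrawal well when attached to fibronectin. Neither is likely to produce a doubling.

Another concern is that knockout cells might attach or move too poorly to respond to anything, since Nox4 contributes to focal adhesion regulation. The unstimulated knockout filters address this directly. A substantial baseline count shows that the cells can attach and cross, and only counts near zero would make the missing response uninformative. Each genotype is also compared with its own baseline, which accommodates modest differences in attachment.

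The counts should therefore show about twice as many underside cells with flagellin in the wild type, and similar numbers with and without it in the knockout. This supports the straightforward reading that flagellin stimulates migration of these cells and that the increase requires Nox4.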